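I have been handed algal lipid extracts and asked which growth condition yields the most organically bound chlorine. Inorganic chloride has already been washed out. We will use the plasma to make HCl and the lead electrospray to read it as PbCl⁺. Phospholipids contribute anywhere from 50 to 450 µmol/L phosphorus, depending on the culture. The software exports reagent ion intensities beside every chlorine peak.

I could normalize to those intensities, but that would flatter the phosphorus-rich cultures. Lead prefers chloride, as its aqueous binding constants hint, so reagent ions converted to PbH₂PO₄⁺ probably keep ionizing HCl. My chlorine loss should be only about a third of their decline.

What I need is a fixed chlorine standard run across my phosphorus range. I will divide each extract's result by the fraction of clean response retained at its phosphorus level. I cannot assume lipids behave like simple standards, so I will check spike recoveries before ranking cultures.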